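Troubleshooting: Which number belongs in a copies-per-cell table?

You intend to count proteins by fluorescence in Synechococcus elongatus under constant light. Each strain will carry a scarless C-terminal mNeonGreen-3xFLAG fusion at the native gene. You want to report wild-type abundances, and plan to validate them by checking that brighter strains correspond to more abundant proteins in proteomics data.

That check can pass despite a shared shortfall. Some proteins tagged this way fall to roughly half their native abundance, although brightness still broadly follows copy number.

Count only in fully segregated, markerless lines. For accurate values, blot dilution series from matched, replicate tagged and wild-type cultures, using an antibody against the native protein and normalizing to total protein. Divide each count by its tagged-to-wild-type ratio unless that is near one.

Where the ratio is still missing, enter twice the count, marked provisional, with bounds covering no loss through considerably more than half lost.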